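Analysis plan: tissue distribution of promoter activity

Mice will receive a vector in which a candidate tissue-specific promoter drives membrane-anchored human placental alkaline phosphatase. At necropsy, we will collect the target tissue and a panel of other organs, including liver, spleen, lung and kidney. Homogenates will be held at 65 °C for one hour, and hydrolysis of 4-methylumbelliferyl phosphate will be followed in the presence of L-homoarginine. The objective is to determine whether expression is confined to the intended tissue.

Activity that survives pretreatment will not automatically be assigned to the reporter. Mouse kidney can remain highly active under these conditions without any vector, which would make a restricted promoter appear to leak. A high renal value will therefore be regarded as probable background until shown otherwise. Support for this precaution is limited, coming mainly from male C57BL/6 mice, so we will establish the baseline in our own animals.

**Controls.** Several mice will receive vehicle alone, and every organ will be processed alongside its treated counterpart. Reagent blanks contain no tissue enzyme and cannot serve this purpose.

**Quantification.** Reaction slopes will be read against a placental phosphatase standard curve and expressed per milligram of protein. For each organ, we will report the treated mean minus the vehicle mean and the confidence interval of that difference.

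**Histochemistry.** Before homogenization, a portion of each organ will be fixed for whole-tissue and section staining. Each run will include vehicle samples and a known positive tissue.

**Kidney decisions.** The following rules are fixed in advance.

1. Renal expression will be claimed only when activity exceeds vehicle and is corroborated by staining or reporter mRNA.
2. Comparably high activity in both groups with negative staining will be classed as endogenous. Kidney will then be excluded from specificity comparisons, with the reason given and a note that variable background can mask weak expression.
3. Missing controls or conflicting readouts will leave kidney unresolved, with expression neither established nor excluded.

**Other organs.** Signals above a low vehicle baseline will count as expression. Silent organs, especially liver, will be tested for vector genomes by qPCR. Finding genomes will support promoter restriction, while finding none will mean that the promoter was untested there.

**Scope.** Conclusions will apply only to the capsid, route and dose administered. Baselines will be measured again if the strain, species or assay conditions change.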